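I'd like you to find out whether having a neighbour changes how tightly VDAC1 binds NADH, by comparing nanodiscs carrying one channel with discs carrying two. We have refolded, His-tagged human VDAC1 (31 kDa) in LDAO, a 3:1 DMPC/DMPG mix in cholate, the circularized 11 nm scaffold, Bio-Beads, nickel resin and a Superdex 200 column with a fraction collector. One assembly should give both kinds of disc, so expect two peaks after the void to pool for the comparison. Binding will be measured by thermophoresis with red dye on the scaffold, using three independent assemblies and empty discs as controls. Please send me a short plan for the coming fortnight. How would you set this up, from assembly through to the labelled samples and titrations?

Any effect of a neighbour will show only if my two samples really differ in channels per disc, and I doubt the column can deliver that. At least, it cannot certify the difference, because it reports size and I need a count. Must adding a channel make the particle bigger? Inside a closed belt, the extra 31 kDa pushes out a comparable mass of lipid, so neither size nor total mass is a safe guide. Reasoning stops there. It took experiment to find, on evidence that is still limited, that the two kinds can separate in reverse order, with two-channel discs eluting after one-channel discs. Lipid loss is the suggested explanation, and a calibrated gel of each peak would reveal the reversal.

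I'll spend days one to five taking three assemblies and empty controls through Bio-Beads and purification, collecting both Superdex peaks separately and leaving out their overlap. On days six to eight I'll measure VDAC1 per two scaffolds by densitometry against purified standards, naming the pools only when they read near one and two. The remaining days go to scaffold labelling, dye removal and sixteen-point NADH titrations, with each assembly as one replicate.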